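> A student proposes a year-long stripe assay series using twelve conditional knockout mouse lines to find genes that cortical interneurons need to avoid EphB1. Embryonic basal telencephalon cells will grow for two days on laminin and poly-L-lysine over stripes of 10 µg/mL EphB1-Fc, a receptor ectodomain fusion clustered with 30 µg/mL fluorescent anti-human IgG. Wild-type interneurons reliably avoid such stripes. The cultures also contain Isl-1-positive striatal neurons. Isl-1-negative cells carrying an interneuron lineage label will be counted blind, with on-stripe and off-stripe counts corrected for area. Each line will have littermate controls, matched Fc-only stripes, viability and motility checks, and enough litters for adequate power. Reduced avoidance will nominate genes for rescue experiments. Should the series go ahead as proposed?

A year is a big commitment, so I'd like to see whether anything could make reduced avoidance mean the wrong thing. The stripes present a receptor ectodomain, which means the cells are presumably responding through their own ephrins, by reverse signalling. That suits the question, which is what interneurons need in order to avoid EphB1.

Is the clustering sensible? Taking the fusion dimer as roughly 170 kDa, 10 µg/mL is about 60 nM, against 200 nM antibody. That is an ordinary threefold excess. More to the point, wild-type cells reliably avoid these stripes, so enough active protein evidently survives coating and culture. Any effect of the antibody or the patterning itself should appear on the Fc-only stripes.

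Could two days be long enough to hide a defect? A cell moving at 10 to 20 µm per hour covers several hundred micrometres, and typical stripes are 50 to 100 µm wide, so it meets a number of borders. A mildly impaired cell might eventually sort correctly, but the screen nominates genes from reduced avoidance and does not need to exonerate the rest. The same arithmetic says that a barely moving mutant would stay where it landed and look indifferent, which the motility checks should catch. Selective death is covered by the viability checks.

The mixed culture looked like the strongest objection. Striatal neurons can respond differently to EphB1, so a change in their share could shift a pooled count without changing any interneuron's behaviour. Here, though, the counted cells must both carry the lineage label and lack Isl-1, which removes that dilution. A deletion might act indirectly through neighbouring cells, but each counted cell directly contacts the immobilized cue, and rescuing the interneurons is the proper stage for settling where a hit acts.

Unequal stripe widths are handled by area correction, while littermates, blinding and adequate litter numbers deal with developmental variation and scoring bias. None of these objections survives as a reason to alter the design. I am fairly confident it will nominate meaningful candidates, and the series should go ahead as proposed.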